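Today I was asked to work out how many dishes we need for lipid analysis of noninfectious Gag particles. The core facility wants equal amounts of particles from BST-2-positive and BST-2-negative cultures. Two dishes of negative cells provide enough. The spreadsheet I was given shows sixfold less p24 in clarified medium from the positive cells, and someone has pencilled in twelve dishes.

Twelve assumes that p24 is equally particle-bound in both cultures. Under restriction, most could be soluble, so twelve is probably the minimum. If particles are really down thirtyfold, I would need sixty.

Reports on this conflict, so I'll run a pilot before ordering. I'll pellet matched volumes (23,000 g, three hours) and make sure both fractions together account for the starting antigen. The dish count will be two times the negative-to-positive ratio of pellet p24 per dish, provided that Gag content per particle is comparable.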